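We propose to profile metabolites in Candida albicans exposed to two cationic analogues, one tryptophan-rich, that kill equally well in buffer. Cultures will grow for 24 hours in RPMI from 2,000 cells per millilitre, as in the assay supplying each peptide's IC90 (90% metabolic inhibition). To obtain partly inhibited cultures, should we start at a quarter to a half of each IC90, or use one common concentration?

Review. Pairing these analogues raises the possibility of a conversion that fits only one. That error requires doses inferred from another assay. Scaling up buffer values can overdose a tryptophan-rich peptide, which may need no increase in medium when its relative needs thirtyfold.

Here, however, each IC90 comes from the intended medium, density and duration, so any difference in salt tolerance is already included. Take the first option. Start each peptide at a quarter to a half of its own IC90, and choose the point on its existing curve that leaves enough biomass for extraction.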